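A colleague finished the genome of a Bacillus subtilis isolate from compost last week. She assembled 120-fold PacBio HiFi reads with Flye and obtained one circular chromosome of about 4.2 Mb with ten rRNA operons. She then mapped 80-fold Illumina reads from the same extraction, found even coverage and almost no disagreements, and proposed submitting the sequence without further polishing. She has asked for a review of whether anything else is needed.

Her approach is sound. Agreement with short reads says little about long repeats, so it is reasonable to ask whether errors could be hiding in the rRNA operons. That concern arises with assemblies made from noisy R9.4.1 nanopore reads and Illumina data. There, running medaka before NextPolish pays off despite a large temporary rise in errors, probably because long reads repair sites that short reads cannot reach.

Her long reads, however, are HiFi. They are highly accurate and long enough to anchor each operon in unique flanking sequence, so the repeat copies already have a consensus built from accurate reads. Medaka models nanopore errors and has no role with these data. She can complete the ordinary checks.

1. Confirm in the log that Flye ran in HiFi mode, and check that the assembly graph has no unresolved branches.
2. Map the HiFi reads back to the chromosome. Look for steady depth and for reads spanning each operon and the circular join. Clusters of clipped reads or abrupt depth changes would call for a closer look.
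3. View the few Illumina disagreements alongside the HiFi alignments. Change a base only when confidently placed reads clearly support the change. An ambiguously mapped short read should not overrule HiFi reads spanning a repeat.
4. Assemble any unmapped Illumina reads to look for small plasmids, which long-read size selection can remove.
5. Run the usual completeness and contamination checks, rotate the chromosome to begin at dnaA, and annotate it.
6. Record the software versions and deposit both read sets with the assembly.

If these checks reveal nothing unusual, she should submit the genome as she proposed, with no extra polishing stage.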